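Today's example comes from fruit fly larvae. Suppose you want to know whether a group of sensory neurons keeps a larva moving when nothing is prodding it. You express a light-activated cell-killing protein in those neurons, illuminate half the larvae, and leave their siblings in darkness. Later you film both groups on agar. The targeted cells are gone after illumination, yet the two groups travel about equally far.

Matching distances can arise because the neurons don't matter, or because expression had already disabled them in both groups. In worms, miniSOG in touch neurons can impair crawling without light. Reports vary, and we can't assume flies behave alike, so test your stock. Film dark carriers beside transgene-free larvae of the same background, under conditions where a known sluggish mutant stands out. For worms, that means undisturbed hermaphrodites on food. If dark carriers lag, your question remains open. If they keep pace, and light alone does nothing, trust the sibling comparison.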